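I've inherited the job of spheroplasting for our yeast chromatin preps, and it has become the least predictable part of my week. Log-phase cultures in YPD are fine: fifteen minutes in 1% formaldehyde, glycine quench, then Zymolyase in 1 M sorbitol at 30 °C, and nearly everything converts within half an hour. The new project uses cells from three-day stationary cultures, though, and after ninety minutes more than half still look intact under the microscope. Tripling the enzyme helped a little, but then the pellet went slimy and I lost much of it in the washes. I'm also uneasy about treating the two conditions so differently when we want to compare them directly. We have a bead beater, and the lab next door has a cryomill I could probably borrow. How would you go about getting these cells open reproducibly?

I'd cryomill both conditions. Stationary walls resist Zymolyase, and the slime probably means the susceptible cells lysed.

- Fix and quench as usual, wash, and drip equal cell numbers in buffer with protease inhibitors into liquid nitrogen.
- Start with six 2-minute cycles at 10 to 15 Hz, recooling between them.
- Aim for over 80% breakage by microscopy, then use the settings that stationary cells need for both.
- Titrate MNase or sonication for each condition to match fragment sizes.

Bead beating is simpler if you sonicate afterwards. Try 0.5 mm zirconia beads for six to ten 1-minute bursts, icing between them.

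If you need spheroplasts, pretreat both with 10 mM DTT in 100 mM Tris, pH 9.4, for 15 minutes, then use your original enzyme dose.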